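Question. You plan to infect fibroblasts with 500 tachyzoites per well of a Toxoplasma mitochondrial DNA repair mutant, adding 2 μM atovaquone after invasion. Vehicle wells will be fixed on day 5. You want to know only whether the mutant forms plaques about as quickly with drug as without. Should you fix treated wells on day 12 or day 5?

Model answer. A possibly impaired strain is being read once, which invites confusion between slowness and failure. Such mutants can indeed survive atovaquone while leaving wells blank for a week, with plaques appearing by about day 12.

That misleads, however, only when a blank well is taken to mean death. Here the question concerns speed. Dead parasites and slow survivors both give the answer no, so late plaques could not change it.

Choose day 5. Leave the drug on, fix treated and vehicle wells together with methanol, stain with crystal violet, and compare plaque number and size. Report the result as growth under drug by day 5.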